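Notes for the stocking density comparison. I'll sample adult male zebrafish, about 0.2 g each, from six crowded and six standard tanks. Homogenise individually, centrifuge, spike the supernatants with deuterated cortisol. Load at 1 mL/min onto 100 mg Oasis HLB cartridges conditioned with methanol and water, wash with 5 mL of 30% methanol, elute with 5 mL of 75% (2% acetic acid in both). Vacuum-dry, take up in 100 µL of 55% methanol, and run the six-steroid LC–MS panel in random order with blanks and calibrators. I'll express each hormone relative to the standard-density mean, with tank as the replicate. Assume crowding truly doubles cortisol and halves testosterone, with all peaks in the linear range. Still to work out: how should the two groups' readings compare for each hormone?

I need to separate what changes the absolute amounts from what changes the ratio between groups. The cartridge could lose steroid at either end: some cortisol might leave in the 30% wash, and some of the more hydrophobic testosterone might stay bound at 75% methanol. Deuterated cortisol corrects cortisol's losses after spiking, but it won't track testosterone faithfully or account for anything left in the pellet. My absolute concentrations could therefore be low.

However, I'm dividing each hormone by its own standard-density mean. If testosterone recovery were only 40%, for illustration, true levels of 1 and 0.5 would read 0.4 and 0.2, which is still a halving. To erase that difference, recovery would have to be twice as high in crowded fish. Nanogram amounts of steroid are nowhere near saturating 100 mg of sorbent, so the fraction recovered shouldn't depend on hormone level.

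Could crowding change the tissue enough to alter extraction or ion suppression? Fat content might shift somewhat, but these are males of similar size, processed identically. Cortisol has its labelled partner to correct suppression, and I see no reason for anything approaching a twofold group difference in testosterone response. The peaks are in the linear range, so the proportions should carry through.

With the standard tanks set to 1 for each hormone, I expect crowded tanks to read about 2 for cortisol and about 0.5 for testosterone. Shared proportional losses cancel in this comparison.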